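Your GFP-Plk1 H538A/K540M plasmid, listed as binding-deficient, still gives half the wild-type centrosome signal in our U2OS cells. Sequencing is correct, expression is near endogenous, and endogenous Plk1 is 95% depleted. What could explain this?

The likeliest explanation is that you are seeing real recruitment that survives loss of the phosphate contacts. H538A/K540M disrupts phosphate recognition by the polo-box domain, so "binding-deficient" applies to that interaction. The rest of the peptide-binding cleft is intact and may still dock in cells. The kinase domain and other polo-box surfaces can also contribute to centrosome targeting, and your checks make a faulty construct or overexpression unlikely.

Look at kinetochores in prometaphase, where recruitment depends strongly on the pocket, and score mitotic rescue. If the mutant is largely absent from kinetochores and cells still arrest, it is behaving as expected.

Measurement could also inflate the remainder, because a poorly docked mutant raises the cytoplasmic signal. Define centrosomes with pericentrin or gamma-tubulin, subtract local background and include GFP alone. Compare cells at the same stage, ideally live just after nuclear envelope breakdown, since arrested mutant cells are otherwise overrepresented. The remaining 5% of endogenous Plk1 may also help by sustaining some centrosome maturation. Treating with 100 nM BI 2536 tests dependence on Plk1 activity, although it inhibits your construct too.

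Before proposing a second route, try the cleft mutant W414F/V415A/L427A. In yeast Cdc5, disrupting the cleft removes recruitment to cohesin that persists without the phosphate contacts. Plk1 at centrosomes may differ, so compare both alleles and check protein levels, as cleft substitutions can disturb folding.

If signal persists, compare wild-type and mutant polo-box domains alone with the kinase domain alone. FRAP is also useful, as faster exchange can reveal weakened binding that intensity understates. If you need a localisation-negative control, use GFP alone or whichever construct proves diffuse, and treat H538A/K540M as a partial loss of centrosome targeting.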